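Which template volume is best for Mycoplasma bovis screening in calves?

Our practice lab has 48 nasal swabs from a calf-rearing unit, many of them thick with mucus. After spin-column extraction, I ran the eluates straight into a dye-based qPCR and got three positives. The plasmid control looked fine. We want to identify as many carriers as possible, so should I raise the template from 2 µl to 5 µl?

Try less template first. Columns can leave inhibition that erases real signals, and your separate plasmid well cannot reveal it. Rerun all 48, negatives included, both undiluted and at 1:10, checking melt peaks. Dilution costs about 3.3 cycles but wins whenever it removes a longer delay. In sheep nasal extracts it can multiply positives severalfold. That may not carry over to calves, so count the samples positive only when diluted against those positive only undiluted, and let that decide. Consider deep nasopharyngeal swabs too, since dilution cannot recover organisms that the swab never collected.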